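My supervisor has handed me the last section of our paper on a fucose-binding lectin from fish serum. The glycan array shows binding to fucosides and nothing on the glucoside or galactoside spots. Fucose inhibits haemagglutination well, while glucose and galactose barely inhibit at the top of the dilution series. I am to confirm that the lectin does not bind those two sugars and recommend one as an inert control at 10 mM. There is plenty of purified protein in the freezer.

The two negatives look like independent confirmation, but one kind of site would produce both. Our array sugars are attached through the anomeric carbon, so they cannot enter a pocket that buries that position. Inhibition sees only the sites that grip red cells. A separate pocket for free glucose or galactose could therefore match the fucose site in affinity and go unnoticed. How often lectins have one is unknown, so I need to measure binding directly in solution.

1. I will run isothermal titration calorimetry with fucose, glucose, galactose and a couple of other candidate controls. My starting conditions are 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar dissolved in the protein's dialysis buffer.
2. I will subtract the heats of injecting sugar into buffer, then adjust concentrations until the final sugar level exceeds the dissociation constant, Kd, severalfold.
3. When c = n[protein]/Kd is below about 1, the fit cannot determine the stoichiometry n well. I will fix n at several reasonable values and check that Kd hardly changes.
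4. I will repeat flat titrations at a second temperature, because a real interaction can be nearly heatless at one.
5. I will divide each sugar's half-inhibitory concentration and Kd by the corresponding fucose values. Agreement within a few fold fits shared sites, whereas a much larger inhibition ratio points to separate ones.
6. I will follow up any mismatch with fucose saturating both cell and syringe. Binding at an independent site should remain.
7. I will choose the control by occupancy, [sugar]/(Kd + [sugar]). At 10 mM, even a Kd of 40 mM fills a fifth of the sites.

For now, the draft will say that the immobilised glycosides were not bound, the free sugars inhibited poorly, and their affinities are undetermined. If either binds, that alone will not make it a natural ligand.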